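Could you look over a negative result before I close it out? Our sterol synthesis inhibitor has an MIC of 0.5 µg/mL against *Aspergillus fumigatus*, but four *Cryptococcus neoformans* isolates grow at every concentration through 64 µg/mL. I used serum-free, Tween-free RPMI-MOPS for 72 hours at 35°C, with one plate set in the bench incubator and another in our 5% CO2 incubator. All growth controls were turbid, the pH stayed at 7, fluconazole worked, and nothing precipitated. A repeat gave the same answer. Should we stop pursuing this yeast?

Most people would check the controls and then move the species down the priority list, and that is the right course here.

A negative result for a membrane-directed compound deserves suspicion when *C. neoformans* has been grown only in room air. Tissue contains about 5% CO2, which alters the yeast's membranes and can make it more susceptible, so an assay in air may miss useful activity. However, one of your plate sets was already at 5% CO2, at the same temperature, and the yeast grew through the whole dilution series there too. A lack of CO2 cannot explain your result.

Your routine checks are also sound. The cells grew, the buffer held, the comparator worked, and the compound stayed dissolved in a medium without added fatty acids.

Record the MIC as greater than 64 µg/mL for each isolate under each condition, stating the medium, temperature and reading time. Deprioritize *C. neoformans* for this compound and put your effort into *Aspergillus*. You need no further experiment to make that decision.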